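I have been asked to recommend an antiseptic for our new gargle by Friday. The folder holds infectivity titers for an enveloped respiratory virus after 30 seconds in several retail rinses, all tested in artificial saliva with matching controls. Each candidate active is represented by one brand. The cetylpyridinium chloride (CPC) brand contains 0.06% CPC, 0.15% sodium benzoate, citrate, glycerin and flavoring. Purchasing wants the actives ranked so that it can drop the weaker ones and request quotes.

Ordinarily I would sort the brands by log reduction and write each active's name beside its score. That assumes the other ingredients are irrelevant if they kill nothing, yet they can also hold an active back. Benzoate does this to CPC, possibly by encouraging micelles and leaving less free surfactant. I could end up rejecting our best candidate because of a preservative we need never use.

First I will read every ingredient list for antagonists, starting with aromatic or hydrophobic anions paired with cationic actives. Using mM = 10,000 × percent (w/v) / molecular weight, I get about 1.8 mM CPC (340 g/mol) and 10 mM sodium benzoate (144 g/mol). The suspect is in roughly sixfold excess.

The essential job is to test each active alone, then with each suspect added back, alongside its brand and, if obtainable, the vehicle. Active concentration, pH, saliva load and the 30-second contact must match within each set.

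I will end exposure promptly with size-exclusion spin columns, then check virus recovery and leftover cytotoxicity to establish each sample's measurable range. Controls get identical handling, and each score is log10(control titer / treated titer).

If an addition lowers the score by more than replicate variation, I have antagonism. If both samples hit the detection limit, I must dilute them or shorten contact before calling the additive harmless. Finally, I will see whether the rebuilt mixture matches the brand. Any remaining difference points to another interaction or a different active concentration.

I cannot simply award CPC extra logs, because the benzoate evidence rests on small in vitro experiments with one virus strain. Friday's memo will therefore rank formulations only, say that CPC alone is probably stronger than its brand suggests, and ask purchasing to keep it until the direct comparison is done. How long our gargle works in the mouth will need clinical testing.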